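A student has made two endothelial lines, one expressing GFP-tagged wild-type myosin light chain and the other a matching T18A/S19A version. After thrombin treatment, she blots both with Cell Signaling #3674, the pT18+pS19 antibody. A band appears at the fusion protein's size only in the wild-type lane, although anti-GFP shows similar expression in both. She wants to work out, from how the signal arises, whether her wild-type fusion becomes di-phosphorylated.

Blot signal comes from di-phosphorylated protein plus any other form the antibody binds. S19A phosphorylated solely at T18 is such a form, which explains why S19A gives a band while T18A and T18A/S19A do not. Thus:

Signal = di-phosphorylated contribution + T18-only contribution.

Neither line carries the S19A single mutant. Mono-phosphorylated wild type mostly carries pS19, making the second term negligible, and the double mutant lacks both sites, making both terms zero. She can therefore read her band as di-phosphorylation and normalize to GFP as usual. Other mutants or assays would need their own validation.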